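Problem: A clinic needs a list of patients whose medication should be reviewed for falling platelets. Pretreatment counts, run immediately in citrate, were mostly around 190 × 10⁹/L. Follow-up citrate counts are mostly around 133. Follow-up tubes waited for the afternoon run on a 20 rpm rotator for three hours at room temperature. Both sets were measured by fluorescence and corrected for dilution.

Action: Account for handling before blaming the drug. Three hours of gentle rotation hides about 30% of platelets in citrate through clumping, twice the loss at rest and beyond the usual 10–20% allowance. Divide follow-up values by 0.70. Thus 133 suggests about 190, probably normal and unchanged. Individual losses vary, so label estimates as approximate and base the list on prompt, fresh recounts. Use EDTA, which rotation barely affects, unless the patient clumps in it. Magnesium sulfate is stable standing upright, but would lose about as much as citrate on this rotator.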